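When two functions depend on one part, removing it for the sake of one costs me both. Today's reading gave two examples.

A published loop deletion in a DNA-copying enzyme also takes out a hinge residue that touches the DNA. The enzyme falters and the loop looks essential, although putting back that single residue restores activity.

In the energy sensor AMPK, made in bacteria, replacing a cysteine also eliminates a self-added phosphate that steadies the drug pocket. A working enzyme then looks unresponsive to drugs. Possibly the cysteine's oxidation drives that phosphorylation.

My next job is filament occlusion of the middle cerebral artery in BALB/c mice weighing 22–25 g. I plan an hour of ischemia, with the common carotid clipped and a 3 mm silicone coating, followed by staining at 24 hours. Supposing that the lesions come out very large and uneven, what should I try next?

My clip resembles that overgenerous deletion: it removes more than I am aiming at. In C57BL/6 mice, the posterior cerebral artery often depends on carotid flow, and closure can add hippocampal and thalamic infarcts, roughly doubling the lesion. I might wrongly blame all that on the middle cerebral artery and merely shorten the occlusion. For BALB/c this is a suspicion, and even the C57BL/6 reports are mixed.

So I'll first look for infarcts in posterior sections. Then I'll pilot entry through the external carotid stump with the common carotid open. Unlike the hinge repair, this needs two companion changes: a releasable pterygopalatine tie to limit collateral flow, and a coating of about 1.5 mm to clear the posterior artery's origin. If I'm right, cortical flow should fall by over 80% while the hippocampus and thalamus survive.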